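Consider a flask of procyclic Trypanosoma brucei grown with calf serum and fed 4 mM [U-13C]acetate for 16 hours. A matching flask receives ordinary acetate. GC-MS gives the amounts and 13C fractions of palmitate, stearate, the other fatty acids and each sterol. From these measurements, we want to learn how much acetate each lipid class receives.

Let a harvested pool contain C moles of carbon, of which T came from fully labelled tracer. The remainder has the background 13C fraction b. The measured fraction is therefore

f = [T + b(C − T)]/C.

Because b is small, the excess is

f − b = (1 − b)T/C ≈ T/C.

Scavenging increases C without increasing T, so a bigger pool need not receive more tracer. In these cells T is similar for both classes, but fatty acids are five to ten times more abundant. Their excess is correspondingly smaller and can disappear into control scatter while endogenous sterols remain visibly enriched.

Estimate T and C independently. If T/C approaches that scatter, feed [1-14C]acetate, for which background is negligible. Extract, transesterify, separate the classes by thin-layer chromatography and calculate

retained acetate per cell per hour = band dpm/(medium dpm per nmol acetate × cells × hours).

Flat 13C data imply only that T is below roughly C times the detection limit. Halve this carbon bound to obtain acetate equivalents and compare it with the radiolabel result, since dilution has not been shown to explain the whole discrepancy.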